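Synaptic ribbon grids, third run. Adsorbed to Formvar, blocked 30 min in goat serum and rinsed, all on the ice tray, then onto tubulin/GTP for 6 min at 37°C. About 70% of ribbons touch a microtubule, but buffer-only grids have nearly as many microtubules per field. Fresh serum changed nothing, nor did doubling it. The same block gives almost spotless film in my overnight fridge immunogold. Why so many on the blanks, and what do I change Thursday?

Most likely microtubules are assembling in the drop and sticking to the film because you block only on ice. Cold-blocked Formvar can remain sticky at 37°C, possibly because warming exposes unblocked sites. That would explain why fresh and doubled serum did nothing, and why your immunogold, which stays cold, is clean. The 70% may be inflated by chance contacts and needs repeating.

Make the first change below, and add the others if the blanks need them:

- Block again at 37°C. After your cold block and rinse, give the grids 15 minutes on 10% goat serum at 37°C, then rinse briefly in assembly buffer before the tubulin. Add protease inhibitor cocktail at 1:100 to both serum blocks to protect the ribbons. Warming in plain buffer wouldn't cover any newly exposed sites.
- Reduce free assembly. Clear the tubulin at about 100,000 g for 10 minutes at 4°C, then try your usual concentration, half and a quarter. Around 10 µM usually gives little spontaneous assembly in six minutes, provided there's no taxol, DMSO, glycerol or MAPs.
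- Change the blocker. Serum contains proteins that may themselves hold microtubules. Try 1 mg/ml casein in assembly buffer, clarified before use and applied cold then warm, and include 0.5 mg/ml casein in the tubulin.

How much the warm block will help on your grids is uncertain, so before Thursday, count microtubules per random field on blanks that are unblocked, cold-blocked or blocked at both temperatures. The first confirms polymerization, and the last should be nearly bare. If it isn't, extend the warm block and retest. Also fix a little of the reaction in warm glutaraldehyde and put it on an unblocked grid. Plenty of microtubules there confirms assembly in solution, while very few points to growth on the film.

On Thursday, run ribbons and matched blanks under the best condition, keeping the final rinses and fixative warm so that a clean grid doesn't just reflect depolymerization. Some background survives both blocks, so include similarly sized, identically blocked latex beads. Score end and side contacts separately, and compare them with ribbon outlines placed randomly on the same images. You can do that with your existing pictures too.

If the blanks stay crowded, or contacts vanish along with free assembly, offer dilute taxol-stabilized microtubules at room temperature. That tests binding at a density you control, and ribbons may well bind microtubules without nucleating them.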